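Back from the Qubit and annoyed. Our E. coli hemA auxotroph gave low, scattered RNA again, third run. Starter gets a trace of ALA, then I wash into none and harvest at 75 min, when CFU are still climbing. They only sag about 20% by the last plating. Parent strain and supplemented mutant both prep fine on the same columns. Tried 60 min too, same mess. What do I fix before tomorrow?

Fix the depletion first, by giving the starter enough ALA and washing into a low dose instead of none. My best bet is that the trace-fed starter is already short of heme, and withdrawal pushes each culture into energy failure and ribosome breakdown at a slightly different time. CFU can keep climbing as cells finish dividing, and plating lets sick cells recover, so those counts don't guarantee normal RNA content. Your good controls largely clear the columns.

Tonight, grow the starter with your full ALA supplement, typically 25 to 50 µg/mL. Tomorrow, dilute into the same medium, grow to OD600 about 0.3, wash with warm medium, and split into full, one tenth, one hundredth and zero ALA. Sample duplicates at 20, 40 and 75 minutes, and keep following OD, since well-fed cells may need several doublings to become limited. Take a later sample when the curves separate. You want the dose that slows growth but keeps it steady, with normal RNA yield per OD. Use fresh ALA stock, as it deteriorates at neutral or alkaline pH.

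The next suspect is loss during handling, because starved cells may pellet poorly or degrade RNA during the spin. Record OD after washing and at harvest, collect equal OD units, and add the culture straight to one fifth volume of ice-cold 5% phenol in ethanol, or two volumes of RNAprotect. You may also simply have been loading fewer cells than in the controls.

Tonight's quickest check is to divide your existing yields by harvested OD times volume, then run the RNA on a gel or TapeStation. If the yields even out, harvest more cells. Smeared rRNA points to degradation, while intact bands with low yield suggest fewer ribosomes or poor recovery.

If the shift stays erratic, drop the wash and grow cultures for several generations at a fixed limiting ALA dose. Don't substitute hemin, which ordinary K-12 strains take up poorly.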